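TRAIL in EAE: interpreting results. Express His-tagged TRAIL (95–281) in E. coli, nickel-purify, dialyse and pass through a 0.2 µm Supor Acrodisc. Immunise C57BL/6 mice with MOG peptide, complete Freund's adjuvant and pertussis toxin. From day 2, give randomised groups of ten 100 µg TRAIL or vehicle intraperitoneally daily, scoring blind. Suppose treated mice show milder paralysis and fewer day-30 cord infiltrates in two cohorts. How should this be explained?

I find a real TRAIL effect plausible, since TRAIL can restrain autoreactive T cells. But a vehicle comparison tests everything in the preparation, so I need to consider what else came from the E. coli.

Nickel purification commonly carries endotoxin along, and dialysis retains its aggregates. Sterile filtration relies on the contaminant being as large as a bacterium. Endotoxin is much smaller, and Supor is a low-binding polyethersulfone membrane, without the charged surface used to capture it. Nothing listed reliably removes it.

Would there be enough to matter? As a rough estimate, such preparations can contain 1,000 to 100,000 endotoxin units per milligram, giving about 10 ng to 1 µg per injection. That reaches doses which provoke cytokines and corticosterone in mice and, when repeated, induce endotoxin tolerance. I might expect an inflammatory contaminant only to worsen EAE, but repeated exposure beginning during priming can suppress it, reducing both paralysis and infiltration. Giving both groups adjuvant doesn't cancel four weeks of additional exposure, and a second cohort would reproduce the same confounding.

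I would conclude that this preparation lessens EAE, but whether TRAIL, endotoxin or both are responsible needs testing. I'd measure endotoxin, remove it by Triton X-114 washing or polymyxin resin to roughly 1 unit per dose or less, and confirm that the protein remains active. I'd then repeat with cleaned TRAIL, vehicle, and vehicle containing endotoxin at the original level. Protection that survives cleanup and disappears with TRAIL neutralisation could be credited to TRAIL.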